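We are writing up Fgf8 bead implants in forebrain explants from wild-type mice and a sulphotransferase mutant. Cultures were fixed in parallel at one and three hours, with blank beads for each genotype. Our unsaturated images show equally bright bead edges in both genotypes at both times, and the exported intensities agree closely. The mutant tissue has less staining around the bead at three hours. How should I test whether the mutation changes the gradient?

You can compare the three-hour profiles directly. Such comparisons become misleading when one tissue depletes its bead, as can happen after wholesale removal of heparan sulphate, because a weak gradient may then reflect a weak source. Your bead edges match between genotypes and hold steady over time, so that concern does not apply.

Mask the beads and average the tissue signal in concentric 10 µm bands to roughly 200 µm. Subtract each genotype's blank background, and express all values relative to the mean innermost band of the one-hour wild types. Calculate the area under each explant's curve. Then fit log intensity against distance for an exponential, and against log distance for a power law, keeping the model whose residuals show less pattern.

Compare areas and slopes between genotypes with confidence intervals, accounting for any explants that share an embryo. A smaller area means the mutant tissue contains less detectable Fgf8, while a steeper slope means a sharper decline with distance. Either can be reported as an effect of the mutation on the tissue.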